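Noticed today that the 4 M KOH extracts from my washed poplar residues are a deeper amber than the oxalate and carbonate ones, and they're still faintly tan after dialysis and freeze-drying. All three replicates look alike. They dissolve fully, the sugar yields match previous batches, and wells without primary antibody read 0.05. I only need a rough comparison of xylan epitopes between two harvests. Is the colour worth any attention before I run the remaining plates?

No, go ahead and run the plates. Amber is normal for 4 M KOH extracts of poplar, because strong alkali releases lignin and other phenolics that oxalate and carbonate largely leave behind. Some stays with the xylan through dialysis, hence the tan powder.

Your replicates agree, the material dissolves, the yields are normal, and 0.05 without primary antibody shows that the colour isn't adding meaningful background. Further cleanup would cost material and could alter the xylan you want to compare.

Coat equal amounts of sugar and put both harvests on the same plate for each antibody, at a dilution that keeps the readings below saturation. When you write it up, remember that KOH removes acetyl groups, so these extracts won't show any difference in xylan acetylation between harvests.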